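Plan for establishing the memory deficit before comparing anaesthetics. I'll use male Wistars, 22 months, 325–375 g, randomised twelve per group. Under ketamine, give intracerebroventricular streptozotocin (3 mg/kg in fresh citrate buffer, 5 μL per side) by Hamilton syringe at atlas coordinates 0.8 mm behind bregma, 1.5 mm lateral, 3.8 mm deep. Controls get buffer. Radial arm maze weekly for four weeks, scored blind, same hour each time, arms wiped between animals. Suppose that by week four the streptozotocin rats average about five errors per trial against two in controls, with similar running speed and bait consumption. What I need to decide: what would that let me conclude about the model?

What I am counting is wrong arm entries, which can rise through forgetting, but also through sickness or poor motivation. Streptozotocin can make old rats unwell, yet illness sufficient to more than double errors should also affect running or eating. Both are similar, and wiping limits scent cues, so I favour impaired memory.

I also wonder whether atlas coordinates would miss the ventricles at 22 months, leaving a local tissue lesion. That would take an error of roughly half a millimetre or more in many animals. These rats are light for their age and close to the adult size used for standard atlases, and ageing tends to enlarge the ventricles, so systematic misses seem unlikely. Tracks can be confirmed at necropsy.

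If streptozotocin did nothing, I would expect both groups near two errors, because age, ketamine, surgery and citrate are shared.

I would conclude that this protocol produces a spatial learning and memory deficit by week four, about three extra errors per trial, that is not readily explained by movement or appetite. That supports using it for the anaesthetic comparison at that time point, although it does not by itself establish Alzheimer-type pathology.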